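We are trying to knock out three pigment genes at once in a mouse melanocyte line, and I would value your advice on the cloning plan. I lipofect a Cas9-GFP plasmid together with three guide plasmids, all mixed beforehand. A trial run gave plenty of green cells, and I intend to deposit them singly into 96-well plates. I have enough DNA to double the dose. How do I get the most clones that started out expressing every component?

Add a different fluorescent reporter to each guide plasmid, and deposit only cells showing all four colors. Better still, if your sorter has few channels, put the three guides on one marked plasmid and require both its color and GFP.

Green alone establishes Cas9 expression. Although lipofected cells take up thousands of plasmid copies, only around a third of those expressing anything may detectably express a full set of four, so you could spend weeks growing clones that lacked a guide. Doubling the DNA is more likely to cost viability than to solve this.

Prepare each plasmid alone for compensation, and draw each gate against a transfection containing everything except that plasmid. Try both DNA doses on a small scale, comparing brightness, survival and the yield of live singlets passing every gate. Plan your plates from that yield, and rerun a bulk-sorted sample to check purity.

The one-third figure is weakly supported outside the human line it comes from, so trust your pilot over it. Reporters only stand in for guide expression, so still genotype all three loci.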